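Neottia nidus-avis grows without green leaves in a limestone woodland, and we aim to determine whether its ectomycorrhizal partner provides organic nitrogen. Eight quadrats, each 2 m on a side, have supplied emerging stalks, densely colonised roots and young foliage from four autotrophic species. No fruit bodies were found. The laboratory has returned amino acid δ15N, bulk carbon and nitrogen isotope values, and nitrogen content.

The primary outcomes are two enrichments per quadrat, one for glutamic acid (Glu) and one for phenylalanine (Phe). Each equals stalk δ15N minus the mean of that quadrat's autotrophs.

Trophic position will not decide the question. Fungi elevate Glu, and orchids feeding on them can then elevate Phe by about 10–20‰ while adding little to Glu. An index based on Glu minus Phe consequently lands near or below 1 despite fungal nutrition.

Next, we will compute stalk minus root for both compounds. A positive conclusion requires that both primary enrichments stand clearly above reference variation and that the rise over roots is greater for Phe. Enrichments near 15‰ over autotrophs would be typical but are not required, and either compound may lead there.

Roots contain plant tissue and only approximate the fungus. This proxy has had little testing, so we will seek pure fungal material to check it. Bulk isotopes and nitrogen content provide a further comparison. Agreement will support organic nitrogen uptake without establishing carbon transfer or degree of dependence.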